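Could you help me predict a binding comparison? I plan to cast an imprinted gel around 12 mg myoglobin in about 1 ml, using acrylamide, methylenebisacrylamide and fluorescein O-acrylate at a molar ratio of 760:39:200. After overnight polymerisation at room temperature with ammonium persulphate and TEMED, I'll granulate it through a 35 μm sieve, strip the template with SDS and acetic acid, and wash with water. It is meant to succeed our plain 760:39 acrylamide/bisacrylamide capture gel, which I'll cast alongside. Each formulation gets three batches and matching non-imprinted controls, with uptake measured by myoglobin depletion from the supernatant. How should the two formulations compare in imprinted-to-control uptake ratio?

I'll start by turning the ratio into masses. If the plain gel is a typical 6% formulation, 1 ml contains about 54 mg acrylamide and 6 mg bisacrylamide. The fluorescein acrylate then comes to 200 µmol, or roughly 77 mg, which outweighs the rest of the network. That is a nominal 0.2 M of a bulky aromatic monomer with poor water solubility. TEMED will ionise some and help it dissolve, but without a cosolvent I'd expect much to remain solid. I would therefore be casting polyacrylamide around dye particles, with uneven incorporation and possibly poorer curing.

What does that do to the ratio? Aromatic groups could strengthen binding within imprints, but both grafted dye and trapped particles also offer hydrophobic surfaces throughout the control gel. Plain polyacrylamide gives useful ratios largely because its background binding is low. As an illustration, uptakes of 80 and 20 units give a ratio of four, while adding 30 nonspecific units to each gives 2.2. To hold the ratio, specific binding would have to rise in proportion to background, which seems unlikely when so much of the monomer cannot organise around the protein. SDS retained on those surfaces could add further indiscriminate binding.

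I also wonder about dye leaching into the supernatant, where it could add absorbance near myoglobin's 409 nm Soret band and understate uptake. Protein-free gel blanks would reveal and largely correct that, so it worries me less.

I expect the fluorescein formulation to have a lower imprinted-to-control ratio than the plain gel, shifted towards one and more variable between batches, even if its total uptake is high. I'd keep the plain gel for capture. If fluorescence is the aim, I'd start at roughly 0.1 to 1 mol% dye, predissolved in a little DMSO, and confirm that the mixture stays clear before polymerising.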